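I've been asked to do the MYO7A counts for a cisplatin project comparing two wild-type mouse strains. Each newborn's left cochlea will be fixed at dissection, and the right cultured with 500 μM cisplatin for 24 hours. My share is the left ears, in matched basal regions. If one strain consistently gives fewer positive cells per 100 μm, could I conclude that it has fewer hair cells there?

A marker count in a toxicity project makes me pause, because injured cells can lose their label and be mistaken for missing ones. That exposure makes MYO7A nearly invisible in intact hair cells, probably by inhibiting protein synthesis, until a day without drug brings it back. Treated ears therefore need scoring by phalloidin and nuclei.

But fading requires living cells to encounter the drug, and mine will be fixed without ever meeting it. In untreated tissue, marker counts and structural counts should agree.

So yes, a consistent difference would indicate a lower hair cell density in that region. I'll count MYO7A-positive cells as usual, keep inner and outer rows separate, and compare strains with each pup as one replicate.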